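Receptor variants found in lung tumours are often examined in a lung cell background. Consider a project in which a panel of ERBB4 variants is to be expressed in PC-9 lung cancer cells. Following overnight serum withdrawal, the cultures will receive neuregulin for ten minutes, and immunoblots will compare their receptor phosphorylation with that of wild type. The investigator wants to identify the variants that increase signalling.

This experiment is the right starting point, but only its positives settle anything. A repeatable excess over wild type at similar expression is sufficient evidence of activation. An equal signal must be reported as "undetermined", because in PC-9 cells the assay picks up S303F and E715K while missing L798R and K935I.

Undetermined variants should be blotted again after prolonged deprivation. In MCF10A breast cells, hidden differences emerge after eight days in EGF-free medium containing 10% serum, with or without 50 ng/mL neuregulin-1β. No equivalent benefit is established for PC-9. Since these cells are normally grown without added EGF, a reasonable adaptation is several days of serum withdrawal, with and without neuregulin, carrying wild type and S303F throughout. Including L798R shows whether the longer treatment recovers a variant that the pulse misses.

Measure phospho-ERBB4, total ERBB4 and a loading control, since only a raised phospho/total ratio supports greater activity per receptor. If the controls separate from wild type, score the panel under those conditions. If they do not, move the unresolved variants into the eight-day MCF10A assay.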